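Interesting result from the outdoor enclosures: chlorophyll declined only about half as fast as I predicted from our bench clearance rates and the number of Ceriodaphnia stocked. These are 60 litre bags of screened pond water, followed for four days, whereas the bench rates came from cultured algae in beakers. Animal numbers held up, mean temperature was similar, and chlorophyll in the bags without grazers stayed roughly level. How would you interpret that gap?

Most likely your bench rates overestimate grazing on natural pond algae. Getting within a factor of two is respectable, and I would consider these explanations, in order:

- Some chlorophyll is in algae that Ceriodaphnia handles poorly. Colonies and filaments can pass a screen yet be too large to eat. Measure chlorophyll above and below about 20 to 30 µm, and apply your prediction to the smaller fraction.
- Each animal is clearing less water. Abundant food, detritus or silt can lower clearance, as can smaller body size, so compare particle loads and lengths with your bench conditions.
- Grazers are fertilising the algae. Level controls don't exclude faster growth where animals recycle nutrients. Adding ample nitrogen and phosphorus to both treatments largely removes that difference.
- Animals and algae are in different parts of the bag. Sample several depths by day and night, and mix before taking routine chlorophyll samples.

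The quickest check is to run enclosure animals in your usual beakers for four to six hours in darkness, comparing bag water with cultured algae, each with grazer-free controls. Low clearance only in bag water points to the food, and gives you a better rate for predictions. Low clearance in both points to the animals. Normal clearance in both suggests regrowth or patchiness in the bags.

Also check that you predicted an exponential decline, since a linear extrapolation overstates removal over four days.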